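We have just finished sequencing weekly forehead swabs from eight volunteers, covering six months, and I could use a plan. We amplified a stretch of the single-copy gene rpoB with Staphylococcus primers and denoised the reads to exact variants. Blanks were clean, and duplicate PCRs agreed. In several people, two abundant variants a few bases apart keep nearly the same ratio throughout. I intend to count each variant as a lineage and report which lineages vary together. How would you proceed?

Go ahead and count each variant as a lineage. Closely tracking variants are troublesome with a multicopy marker such as 16S, where one cell can supply several different sequences. In that case the ratio cannot establish whether you have one organism or two, and you would search whole genomes for both sequences. Your marker occurs once per genome, so two real alleles come from different cells. You have nothing to merge and no need for that search.

1. Finish routine quality control. Remove chimeras, check that the variants translate without frameshifts or stop codons, and apply one detection threshold throughout.
2. Assign species using a curated rpoB reference. Keep distinct alleles as separate rows even when they receive the same species name.
3. Count lineages per volunteer at comparable sequencing depth, since deeper libraries reveal more rare alleles. Describe them as rpoB lineages, because several strains can share one allele.
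4. Calculate correlations within each volunteer. Pooling people can make two lineages appear linked merely because the same person carries both.
5. Repeat the calculation with counts and with proportions. Library size can raise all counts together, and the expansion of a third lineage can depress two proportions together. Give most credit to pairs that persist under both treatments.
6. Assess significance with a method that respects the order of the samples, such as a block bootstrap, and correct for the number of pairs tested. Neighboring weeks are not independent observations.
7. See whether the same pairs covary in other volunteers who carry both, and present those that recur as your best supported associations.

Your steady pairs remain two lineages each. If their correlation survives these checks, report that they covary, and explain that the time series cannot distinguish an interaction from a shared response to conditions on the skin.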